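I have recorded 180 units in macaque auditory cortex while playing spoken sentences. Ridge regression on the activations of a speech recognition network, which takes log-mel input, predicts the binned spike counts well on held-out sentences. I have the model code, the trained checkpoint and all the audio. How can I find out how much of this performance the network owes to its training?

Most people would first shuffle the trained weights, since that preserves their distribution. But shuffling can destroy stimulus information that a fresh network passes on, probably because large, misplaced weights saturate units. You would then count that damage as learning.

Instead, instantiate the architecture with its default initialization, using several seeds. Load neither trained weights nor normalization statistics, and keep the log-mel preprocessing identical. Fit your ridge regression to each layer.

Next, fit the same regression, with the same lags, directly to the log-mel input. Early untrained layers should roughly match this score. If they fall far short, look for saturated or silent units before trusting the control.

Report the training benefit as the trained score minus the re-initialized score. Beside it, show your best spectrogram baseline, chosen on validation sentences from candidates that include a cochleagram and a log-mel spectrogram. Uncompressed amplitudes would set the bar too low. A modest benefit would be unsurprising, because your network is handed a useful representation before it learns anything.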